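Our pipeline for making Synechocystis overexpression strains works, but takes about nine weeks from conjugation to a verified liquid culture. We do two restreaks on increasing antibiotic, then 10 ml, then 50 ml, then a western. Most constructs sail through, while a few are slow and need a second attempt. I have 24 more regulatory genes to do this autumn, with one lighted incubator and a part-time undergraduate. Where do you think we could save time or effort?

I'd blot from the 10 ml culture and drop the 50 ml step, probably saving one to two weeks. A few ml at an OD730 near 1 is plenty, and you can freeze the rest.

If your plasmids replicate, try just one restreak without raising the antibiotic, since there is nothing to segregate. For integrations, keep both and confirm segregation by PCR.

Run three batches of eight, two weeks apart, carrying three clones per gene in multiwell plates or tubes to save space. Give the undergraduate media, streaking and colony PCR.

Regulators are often burdensome, and strong selection may worsen this by favoring more plasmid copies. For slow strains with replicating plasmids, try twofold antibiotic dilutions down to about a thirtieth, choosing a dose that stops wild type but allows repeated subculture without lysis. Have an inducible backbone ready, such as one with the copper-responsive petE promoter, and move constructs that stay slow straight into it instead of repeating them.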